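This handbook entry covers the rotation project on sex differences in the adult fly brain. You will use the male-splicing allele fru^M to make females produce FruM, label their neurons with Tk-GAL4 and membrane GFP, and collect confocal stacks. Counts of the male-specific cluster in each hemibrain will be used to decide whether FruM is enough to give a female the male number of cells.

Counting only fru^M/+ daughters would understate FruM's effect, because their labeled cluster is incomplete.

1. Build the fru^4-40 deficiency into the reporter stock, because fru^M/fru^4-40 females reach male counts.

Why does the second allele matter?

The cause is unknown. Both genotypes have one FruM-producing copy.

2. Check for tools inserted at fru, since limited evidence indicates that fru^FLP is hypomorphic.
3. Label males and control females with the same tools, so counts are comparable.
4. For other neurons, compare both genotypes with males, since the shortfall may not extend there. For this cluster, judge sufficiency from fru^M/fru^4-40.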